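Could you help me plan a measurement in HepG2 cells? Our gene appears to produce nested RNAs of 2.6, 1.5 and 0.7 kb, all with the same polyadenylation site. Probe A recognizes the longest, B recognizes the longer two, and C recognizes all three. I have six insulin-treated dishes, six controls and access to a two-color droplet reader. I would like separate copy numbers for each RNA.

Your priming strategy matters most. Reverse transcribe in bulk with SuperScript IV and a lone gene-specific primer just beyond C. Continuous cDNAs will then read as ABC, BC or C. Hexamers or three reverse primers would split long RNAs into apparently shorter species.

Harvest cold without vortexing, aim for RIN above 9, and use about 500 ng after DNase treatment. Titrate the cDNA to below 20% occupied droplets, setting the two probes that share a dye at 250 and 500 nM. For each pattern's droplet fraction f, approximate its concentration as −ln(1 − f) divided by droplet volume, then correct for dilution.

Your span fits this recipe's reach of nearly 3 kb. I would reserve Poisson-corrected one-step for two-region synthetic RNA assays, where it can track electrophoresis out to roughly 9 kb.

Both formats can misreport intact RNA as pieces, and experience varies across labs without a known cause. Before comparing treatments, run full-length DNA and an electrophoresis-checked 2.6 kb RNA. Then knock down the longest transcript by about 80%. BC and C counts should hold.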